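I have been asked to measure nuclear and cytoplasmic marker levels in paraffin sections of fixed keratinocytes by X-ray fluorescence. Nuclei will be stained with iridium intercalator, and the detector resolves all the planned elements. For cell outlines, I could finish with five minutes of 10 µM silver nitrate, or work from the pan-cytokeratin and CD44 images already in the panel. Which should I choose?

Peak overlap is the obvious fear, and the detector's resolution disposes of it. But only the first option brings another reagent into contact with the nuclear stain. When two stains precipitate together, both elements really are in the wrong place, and no resolving power can correct that.

Misplaced iridium would make me label patches of cytoplasm as nucleus, blurring the difference I am meant to measure.

Silver nitrate after iridium intercalator can form flakes of both metals at exactly this dose, although why is unsettled. Throwing away the silver map would still leave me with faulty nuclear masks. I'll take the second route and use no silver. For each antibody image, I'll set the 0.5th percentile to zero and the 99.5th to one, clipping anything beyond. Provided both stain well, their average will give me the outlines, and iridium will give me the nuclei.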